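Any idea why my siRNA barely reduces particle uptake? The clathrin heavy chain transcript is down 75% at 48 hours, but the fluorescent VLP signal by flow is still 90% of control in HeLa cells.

Most likely there's still plenty of clathrin protein. It's long-lived, and a modest remainder sustains endocytosis. I'd consider these causes in order:

1. The knockdown is insufficient. Transfect twice, 48 hours apart, with 10 to 20 nM siRNA, and assay at about 96 hours, aiming for 90% protein loss by blot.

2. You're counting surface particles. Flow can't distinguish bound from internalised VLPs. Strip with trypsin or an acid wash, or quench a green surface dye with trypan blue. A control kept at 4°C should then read near background.

3. Uptake has plateaued. Long incubations hide slower entry, so try 15 to 30 minutes with fewer particles.

4. The VLPs use another route. Try EIPA at 25 to 50 µM for macropinocytosis, or dominant-negative dynamin for dynamin dependence.

The quickest discriminator is fluorescent transferrin. Serum starve for 30 minutes, give 10 to 25 µg/mL for five to ten minutes at 37°C, then chill and acid wash. If uptake matches your non-targeting control, fix the knockdown, or try AP2M1 siRNA instead. If transferrin falls by about 80% but internalised VLP signal holds after a short pulse, entry is probably largely clathrin-independent.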